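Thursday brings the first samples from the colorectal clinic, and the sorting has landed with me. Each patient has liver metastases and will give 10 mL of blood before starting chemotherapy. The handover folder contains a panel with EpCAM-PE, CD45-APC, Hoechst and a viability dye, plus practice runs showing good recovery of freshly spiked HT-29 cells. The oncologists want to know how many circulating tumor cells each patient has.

Those HT-29 runs can't reveal my main risk. The line starts CD45-negative, whereas some patient tumor cells display CD45, possibly delivered by leukocyte vesicles. Excluding it might lose a third, though that varies enormously.

I'll add one channel combining CD3, CD14, CD16, CD19, CD20 and CD56. Viable, nucleated, EpCAM-positive cells negative there go into two tubes, split by CD45, and both count. Cocktail-positive, EpCAM-positive events get a third tube, since CD3, CD14 or CD16 can appear on tumor cells too. Microscopy, preferably backed by copy-number profiles, will decide which of those join the total.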